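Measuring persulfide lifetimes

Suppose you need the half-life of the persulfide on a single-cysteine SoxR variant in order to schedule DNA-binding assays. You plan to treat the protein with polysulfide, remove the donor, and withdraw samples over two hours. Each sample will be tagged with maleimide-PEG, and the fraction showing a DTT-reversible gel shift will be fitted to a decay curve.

1. Divide every time point into untagged, tagged, and tagged then DTT-reduced portions. Polysulfide-treated variants of this kind run partly or wholly as dimers when untagged, a band that tagging can erase.

2. Run all three unboiled on a non-reducing gel before fitting anything. If the tag breaks a sulfur bridge between subunits, your curve would include that bridge's lifetime. If it instead caps persulfides that would pair up during gel preparation, the curve could track the species you want.

3. Stop an additional PEG-free portion with N-ethylmaleimide in the loading buffer to test for late crosslinking. When your desalted dimer withstands this quench but yields to maleimide-PEG, take the untagged lane as a first estimate of crosslinking. When the quench removes it, require acid-quenched intact LC-MS before saying it existed in solution.

4. Check intact masses with and without iodoacetamide to verify sulfur uptake. A trapped persulfide adds 89 Da, although that monomer mass cannot identify a dimer's linkage.

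5. Name the fitted quantity accordingly. While the lanes remain in conflict, report the half-life of the signal giving a DTT-reversible adduct, and do not schedule assays on the assumption that it represents free persulfide.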